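Mix something that responds with something that doesn't, and the response shrinks. Geneticists see this when they search a tissue's accessible DNA for variants that disrupt a regulatory protein's binding sites. A protein working in just one cell type gets lost among irrelevant variants, until that cell type's regions are tested alone.

Cell biologists see it with DLC1, which can shut down the molecular switch Rho along a blood vessel cell's underside. Grind up the cell, and active Rho from elsewhere covers the loss. Both measurements include too many bystanders.

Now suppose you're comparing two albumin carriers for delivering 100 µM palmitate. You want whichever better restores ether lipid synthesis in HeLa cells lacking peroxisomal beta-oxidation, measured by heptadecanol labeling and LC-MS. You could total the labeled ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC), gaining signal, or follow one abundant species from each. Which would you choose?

Look for the bystander. In these mutants it's PC, which, like the irrelevant variants or the distant Rho, stays unchanged while PE recovers almost completely. Totaling compresses the fold difference between carriers, so you might call them equivalent. And there's something no analogy would tell you: palmitate markedly lowers wild-type ether PC labeling, for uncertain reasons.

So take the second route. Give 40 µM heptadecanol for 24 hours, and subtract matched unlabeled controls for each carrier. Rank the carriers by the mutant's rise in PE(O-39:7), checking against wild type with and without palmitate, and record PC(O-37:4) separately.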